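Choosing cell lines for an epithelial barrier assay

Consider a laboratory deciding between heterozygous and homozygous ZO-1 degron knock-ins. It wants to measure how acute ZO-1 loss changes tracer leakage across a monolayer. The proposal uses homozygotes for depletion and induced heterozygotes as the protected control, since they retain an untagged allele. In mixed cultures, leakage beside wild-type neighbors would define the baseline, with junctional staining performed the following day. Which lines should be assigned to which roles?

The heterozygote must earn its role. In fly wings, sequestering tagged Dishevelled releases Prickle despite untagged protein, even in distal neighbors. Nulls miss this release, and after cleavage it fades within an hour. Whether ZO-1 behaves similarly needs checking. Degrade it rapidly in heterozygous patches, fix immediately and an hour later, and stain several partners inside and on each side, alongside uninduced, inducer-only and effector-without-target cultures. Use homozygotes for depletion, and accept heterozygotes as protected only if partners stay put. If neighbors respond, measure baseline leakage in separate monolayers.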